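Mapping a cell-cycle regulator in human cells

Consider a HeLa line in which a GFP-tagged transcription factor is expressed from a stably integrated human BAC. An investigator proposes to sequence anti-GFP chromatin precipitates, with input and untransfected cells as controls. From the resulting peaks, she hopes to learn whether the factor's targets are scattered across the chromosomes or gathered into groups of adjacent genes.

A quick analysis could announce a group of adjacent targets that merely marks the DNA carried on the BAC. Her controls do not rule this out. For Drosophila Atf3 expressed from a BAC, about a quarter of calls occupy the cloned region after both are subtracted, probably because extra copies enlarge small differences between ChIP and input.

How often human lines do the same is unsettled, so she must count. With N peaks, a clone of length L and a mappable genome of size G, an even distribution puts N × L/G peaks within the clone's full boundaries. Flanking windows of length L show how much clustering is normal locally.

A count in line with these benchmarks lets her keep the peaks and flag the region. A clear excess means withholding them, then reinstating individual sites on additional evidence. One option is a motif, derived from outside peaks, that seldom matches random peak-sized windows in the region. In that case she should list the exclusions and reinstatements, and claim a target cluster there only if native-antibody ChIP-qPCR supports it in untransfected cells.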